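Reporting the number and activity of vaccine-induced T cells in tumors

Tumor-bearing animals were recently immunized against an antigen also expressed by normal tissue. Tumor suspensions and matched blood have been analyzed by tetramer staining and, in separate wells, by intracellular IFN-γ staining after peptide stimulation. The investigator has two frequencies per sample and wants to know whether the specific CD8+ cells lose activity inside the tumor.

Most people first express the IFN-γ frequency as a share of the tetramer frequency. This can conceal dysfunction. Stable staining needs adequate receptor density and affinity, whereas prolonged, concentrated peptide can trigger even impaired cells. The supposed total may therefore be the smaller count.

**Check detection.** Confirm that the gates retain CD3-low and CD8-low responders. Subtract backgrounds, then calculate tetramer percentage ÷ IFN-γ percentage for each tissue. Suspect local tetramer undercounting when blood is close to one and tumor falls below it. Report both measurements, and do not invert the ratio to obtain "percent functional."

**Measure impairment directly.** Compare IFN-γ intensity, TNF-α coproduction, and CD107a exposure in IFN-γ-positive cells from tumor, blood, and spleen. Run a tenfold peptide series that reaches a plateau, scaling each sample to its top dose. Weaker midrange responses indicate lower avidity.

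**Exclude artifacts.** Perfuse before harvest, put spleen through the tumor digestion, and inspect unstimulated receptor levels.

Support for this pattern is limited, so measure the gap locally. High-affinity or long-exhausted populations may show the opposite, and both assays miss cells.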